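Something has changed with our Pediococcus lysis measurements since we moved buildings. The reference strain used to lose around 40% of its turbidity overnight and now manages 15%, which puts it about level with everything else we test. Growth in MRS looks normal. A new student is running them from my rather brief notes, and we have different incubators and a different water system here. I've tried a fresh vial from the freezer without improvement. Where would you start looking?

I'd start by watching the student do a run, because my best bet is an unwritten step that has changed, especially the harvest stage. A fresh vial and normal growth make the strain itself an unlikely culprit. These are the suspects in order.

1. The cells may be harvested later. Stationary cells from acidified MRS often lyse much less than exponential ones, and a different incubator can shift the timing. Compare harvest OD and pH with your old records, then specify both.

2. The washing or buffer may differ. Leftover MRS supplies sugar and acid, which can suppress lysis. Wash twice, check the buffer's salt form and concentration, and measure the suspension's pH before and after incubation. If the recipe is uncertain, 50 mM phosphate at pH 6.5 to 7 is a reasonable start.

3. The assay temperature may be off. Leave a logger or a thermometer in water beside the samples overnight, and check whether you used to shake them.

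4. The readings may understate the drop. Start at an OD600 of about 0.6 to 0.8, subtract the blank, mix before reading and seal against evaporation. Take time zero immediately, as a delay misses early lysis.

5. The water may carry metal ions that affect autolysins. Try buffer made with bought ultrapure water in well-rinsed glassware.

For the quickest separation, have both of you process halves of one reference culture, each using buffers made with house and bought water, in the same checked incubator. Add an earlier, mid-exponential harvest of your own. A difference between people points to handling, one between buffers points to water, and recovery only in younger cells points to harvest stage.

If everything stays near 15%, try temperatures 5 °C either side and check whether the MRS supplier or lot changed, since medium can alter lysis without affecting growth. Hold off ranking other strains until the reference gives about 40% in three runs, then make that a pass criterion in the written protocol.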